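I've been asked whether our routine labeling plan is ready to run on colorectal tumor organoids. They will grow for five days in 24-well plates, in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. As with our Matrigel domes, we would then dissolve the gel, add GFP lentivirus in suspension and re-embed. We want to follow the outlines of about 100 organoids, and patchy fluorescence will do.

The recovery step exists to get around a barrier, but that barrier belongs to one material, and we are using a blend. Mixing can change the routes through a gel, so an ingredient that excludes something when alone may no longer do so. A workaround can then outlive its reason.

Here the workaround is dissolving the gel. It should label the organoids, but it costs handling losses and their original positions, perhaps for nothing. I could defend it by saying that Matrigel fills the gaps and alginate has a tight mesh, but neither fact tells me what crosses this blend.

With breast cancer organoids, lentivirus added over the set 1:1 composite labels nearly 90%, whereas set Matrigel allows almost none. Access is probably better, though whether through large pores or weak protein binding is unsettled. For colorectal organoids I have only a suspicion, so the plan should wait for a pilot.

I'll seed near the surface at one depth, set the gel for 5–10 minutes at 37 °C, and try a few doses and exposure times, alongside pure Matrigel, suspension-transduced and vector-free controls. After a few days I'll score positive organoids and labeled cells within each. If enough outlines are traceable, I'll drop the recovery step and add vector straight to the medium.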